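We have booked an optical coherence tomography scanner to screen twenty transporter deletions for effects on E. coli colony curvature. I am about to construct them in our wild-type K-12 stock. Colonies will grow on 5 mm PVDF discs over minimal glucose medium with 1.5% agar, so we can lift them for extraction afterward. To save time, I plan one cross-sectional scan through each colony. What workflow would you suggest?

Change the starting strain before you construct anything. Knock out *fliC*, which encodes flagellin, and make all twenty deletions in that background. The ΔfliC parent becomes the control in every session.

A single cross-section is useful only when its direction does not matter. You might expect 1.5% agar to hold the bacteria in place, but they are sitting on PVDF, where motile cells can still travel. Within a day they produce irregular colonies, and two cuts through the same one may resemble different phenotypes. Extra scans would describe the irregularity without making replicates more alike. Without flagellin, colonies grow reproducibly and symmetrically about their vertical axis. There is no need to remove *flu* or *fimA* too, and doing so could affect curvature.

Once the strains are ready, proceed as follows.

1. Culture each in LB for five hours, then transfer at roughly 1:5,000 to M9 containing 0.5% glucose.
2. Shake for 16–22 hours at 37°C, diluting as needed to hold OD600 under 0.6.
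3. Draw diluted cells onto sterile discs with 0.45 µm pores. Confirm by microscopy that founders lie singly and far apart. A constitutive chromosomal fluorescent marker in the parent helps here.
4. Set the discs face up on the agar straight away, using 8 mL per 35 mm dish, and grow at 37°C.
5. Spend your first session scanning the wild type and ΔfliC at several angles at 24 hours. Move to single scans only once ΔfliC sections agree across angles and replicates. This matters because the benefit rests on images from one strain background, membrane and medium.
6. Stagger seeding so that every strain is scanned at the same age, and compare local slopes along with width and height.

Your results will describe colonies without flagella. Questions about swimming, or about architecture that depends on flagella, need a different design.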